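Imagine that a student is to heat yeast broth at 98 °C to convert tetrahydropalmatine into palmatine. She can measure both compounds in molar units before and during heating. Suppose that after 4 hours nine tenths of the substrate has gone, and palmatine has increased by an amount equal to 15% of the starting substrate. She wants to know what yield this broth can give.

Question 1. Is 15% her answer?

No. Palmatine goes on forming long after most tetrahydropalmatine has disappeared, and a 36-hour incubation can produce around four times what a 4-hour one does. The 75% of starting material that she cannot currently account for includes much that will still become product.

Question 2. How should she calculate the eventual yield, and could she look it up instead?

She should use (P − P0)/S0, where P is palmatine after heating, P0 is palmatine beforehand and S0 is the starting substrate. Leaving out P0 would count existing product as conversion. She has to measure it herself, because broths give from around one third to four fifths.

Question 3. When should she turn off the heat?

She should anticipate about 36 hours and follow palmatine at 12, 24, 36 and 48 hours, using sealed replicates with equal air headspace, weighed to correct for evaporation. When successive samples show no increase beyond replicate error, she should stop and report the maximum net yield.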